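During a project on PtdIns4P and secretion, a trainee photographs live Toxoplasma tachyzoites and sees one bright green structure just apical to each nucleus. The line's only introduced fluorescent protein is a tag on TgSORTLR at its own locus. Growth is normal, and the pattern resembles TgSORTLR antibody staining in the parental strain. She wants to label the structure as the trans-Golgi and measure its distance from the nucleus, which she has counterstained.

Question 1: When would a bright spot in this position be misleading?

It is suspect when parasites strongly express a high-affinity PtdIns4P binder, such as P4M or the FAPP1 PH domain. These probes can cause small vesicles containing dense granule cargo to collect near the Golgi, probably by tying up the lipid. Healthy growth does not exclude this, so such experiments need cargo staining compared with probe-free cells.

Question 2: Does that concern apply to her line?

No, it does not. Her fluorescence comes from an established trans-Golgi protein expressed from its own locus, and there is no added lipid-binding probe to occupy PtdIns4P. Agreement with the parental antibody pattern also supports correct placement of the tagged protein. She can label the structure as the trans-Golgi.

Question 3: How should she make the measurement?

She should collect calibrated stacks, subtract background, segment the green structure and nucleus, and calculate the distance between their centres. Dividing parasites should be analysed separately because the Golgi duplicates. She can then summarise distances by vacuole across independent cultures.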